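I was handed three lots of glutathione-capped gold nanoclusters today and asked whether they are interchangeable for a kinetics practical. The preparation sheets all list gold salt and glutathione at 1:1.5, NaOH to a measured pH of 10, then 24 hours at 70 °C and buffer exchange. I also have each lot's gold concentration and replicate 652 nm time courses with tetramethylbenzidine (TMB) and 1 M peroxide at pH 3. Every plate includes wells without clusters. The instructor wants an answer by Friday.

The natural first move is to compare initial rates per amount of gold, and I need to decide whether anything makes that insufficient. It would be if the lots had been heated at their unadjusted pH of about 2. They could then agree perfectly while all having only around a thirtieth of the attainable activity, and neither size nor ligand content would warn me. But every sheet records pH 10 before heating. The readout was acidic too, as it should be. I have no reason to remake anything, and the ordinary comparison will do.

I will plot each time course, fit its early straight portion and subtract the slope of the cluster-free wells on the same plate. I will check that the wells held equal gold concentrations and rerun any that did not. If a trace curves too soon to fit, I will repeat the comparison at a greater dilution.

Then I will set the differences between lots against the replicate scatter and the tolerance the practical needs. Lots within that tolerance can be used interchangeably.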